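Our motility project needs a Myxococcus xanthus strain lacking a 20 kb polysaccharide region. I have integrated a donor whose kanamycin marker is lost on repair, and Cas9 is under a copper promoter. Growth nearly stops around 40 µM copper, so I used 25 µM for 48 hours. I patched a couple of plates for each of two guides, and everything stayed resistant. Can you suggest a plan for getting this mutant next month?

Plates like yours can arise when induction supplies too little Cas9 for a weaker guide, leaving deletions too rare for a modest screen. You chose a dose that permits growth during continuous expression. Cells can survive several times the arresting dose for one generation and recover once it is removed, so retest both guides that way before replacing them.

1. Use 200 µM copper, about five times your arresting level. Wild type tolerates about 500 µM, but check your own Cas9-free parent.
2. Grow each strain with selection and without added copper for about 48 hours at 30 °C.
3. Wash the cells and induce in fresh medium at 200 µM for four hours. Omit kanamycin, which would kill the cells you want.
4. Plate dilutions in soft agar without copper or kanamycin, and incubate for five to seven days.
5. Patch colonies with and without kanamycin. About 3/p colonies gives a 95% chance of catching a deletion of frequency p, so patch 300 per guide to detect 1%.
6. Confirm sensitive colonies by PCR with primers outside the homology arms, and sequence the product.

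This dose and duration are starting points with only slight evidence behind them. Run a lower and a higher pulse concentration too, along with uninduced and 25 µM controls. Record survival and confirmed deletion frequency, then keep the most efficient condition that leaves enough colonies.

If n colonies still contain no deletion, you have bounded the frequency below about 3/n for that treatment. New guides are then reasonable, since some never work. Use more negative predicted spacer pairing energy only to break ties between candidates. Settle the Cas9 induction before spending time on a stronger guide promoter. A pulse is unlikely to help if copper itself is harming the cells, the copper promoter is saturated, or repair limits the yield.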